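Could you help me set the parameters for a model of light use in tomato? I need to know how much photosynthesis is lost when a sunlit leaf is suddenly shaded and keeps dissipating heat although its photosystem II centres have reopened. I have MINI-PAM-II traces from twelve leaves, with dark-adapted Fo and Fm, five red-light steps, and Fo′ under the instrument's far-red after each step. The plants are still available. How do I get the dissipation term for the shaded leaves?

Each Fo′ in your files is the leaf's response to a weak measuring light while far-red reopens the centres. Built-in far-red can slightly brighten that measuring light, an effect reported for your model. Fo′ is then inflated while Fo is not. Because their difference is small, a 2% inflation can hide a quarter or more of modest quenching, and your model would understate the loss in shade.

1. At your original settings, toggle far-red on an inert fluorescent standard and calculate g = signal on / signal off. Check a non-fluorescent blank for additive offsets. A leaf cannot serve, because far-red changes its centre closure.

2. Divide all readings taken under far-red by g.

3. Subtract a constant photosystem I signal from every reading. Measure it for your detection band, or carry a range around 30% of Fo through the model.

4. Calculate non-photochemical quenching as NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Dropping the last factor makes it at least fivefold too small in healthy leaves. Never derive Fo′ from Fm′, which assumes that open and closed centres are quenched equally.

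5. Rerun your protocol as a check, since quenching can relax during reopening. After each step and ten seconds of far-red, record F′ just before a saturating pulse and Fm′ during it. Repeat every 30 seconds through five minutes of recovery, applying the same corrections.

6. For each leaf, regress Fm/F′ − 1 on NPQclosed = Fm/Fm′ − 1, using only reopened centres and no readings under actinic light. Each pair is nearly simultaneous, so the slope estimates NPQopen/NPQclosed. It should match your direct ratio, with an intercept near Fm/Fo − 1.

Once they agree, use NPQopen as your dissipation term for open centres. Avoid borrowing a published ratio, because it varies with genotype.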